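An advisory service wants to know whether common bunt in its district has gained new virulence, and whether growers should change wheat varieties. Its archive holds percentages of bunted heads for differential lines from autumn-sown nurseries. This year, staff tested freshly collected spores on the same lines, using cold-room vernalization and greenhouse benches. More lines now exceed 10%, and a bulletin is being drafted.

A head becomes bunted when the fungus infects the seedling and reaches the developing ear. Success depends on host genotype G, spore population S, and environment E, so incidence is I(G, S, E) = 100 × bunted heads / total heads.

For any one line, the apparent change splits into two terms:

I(new, indoors) − I(old, field) = [I(new, indoors) − I(new, field)] + [I(new, field) − I(old, field)].

Only the second term bears on changed virulence. The first can by itself carry a line past 10% after prolonged cold and indoor growth. It varies among genes, so neither a check nor a common correction removes it. Its size is poorly established and must be measured locally.

The missing quantity is therefore I(new, field). Sow all differentials outdoors with the new spores, in at least two randomized blocks over two autumns, looking for at least about 50% bunt in the susceptible check. Repetition matters because seasons also differ. Advise replacing varieties that rely on a formerly effective gene when its line repeatedly exceeds 10% there. Until then, the bulletin should describe the additional failures as unconfirmed.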